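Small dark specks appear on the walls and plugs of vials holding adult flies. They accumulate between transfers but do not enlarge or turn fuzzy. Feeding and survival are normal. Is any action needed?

No action is needed. Those specks are almost certainly fly droppings, or frass, which normally build up on the walls and plug of any vial holding feeding adults. Mould or bacterial colonies would grow, usually starting on the food.

Keep to your usual transfers, typically every two to three days for adults in a lifespan experiment, and use a fresh plug with each new vial.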